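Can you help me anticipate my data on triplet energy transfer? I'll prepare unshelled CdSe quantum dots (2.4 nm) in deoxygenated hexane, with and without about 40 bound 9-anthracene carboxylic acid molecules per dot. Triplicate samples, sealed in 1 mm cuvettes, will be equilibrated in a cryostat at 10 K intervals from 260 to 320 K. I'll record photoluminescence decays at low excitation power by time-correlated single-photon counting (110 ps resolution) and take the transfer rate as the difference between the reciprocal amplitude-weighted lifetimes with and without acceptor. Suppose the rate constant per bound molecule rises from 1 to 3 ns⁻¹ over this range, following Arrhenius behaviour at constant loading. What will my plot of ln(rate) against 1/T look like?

An exciton can transfer to any of the acceptors on its dot, so their rates add. With 40 molecules, the total rate runs from 40 to 120 ns⁻¹, giving lifetimes of about 25 ps at 260 K and 8 ps at 320 K. The true Arrhenius line has a slope of about −1,500 K, corresponding to roughly 13 kJ/mol.

Those lifetimes are about four to thirteen times shorter than your 110 ps resolution. Nearly all the transfer is over within the instrument response, and the few photons emitted beforehand form a spike of almost the same shape at every temperature. Reconvolution can reach somewhat below the response width, but is unlikely to recover 8 to 25 ps reliably within a multiexponential quantum dot decay. The amplitude-weighted lifetime depends on exactly the amplitude and time constant that you lose.

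Could lightly loaded dots preserve the trend? With a Poisson distribution, the loading is about 40 ± 6, so essentially none have few enough acceptors to decay slowly. Any resolved tail will instead come from trapped carriers returning to the emitting state, poorly functionalised dots or a little back transfer. Even a small tail matters: 1% of the amplitude at 10 ns adds 100 ps to the mean lifetime. Subtracting the acceptor-free rate corrects none of this.

Your plot will most likely lie well below the true line and be nearly flat, with apparent rates of roughly 10 ns⁻¹ or less. It may curve or even slope the wrong way as the tail changes with temperature, so it would not show that transfer is barrierless. To recover the threefold rise, use fluorescence upconversion or femtosecond transient absorption. Alternatively, reduce the loading to about one acceptor per dot and fit a Poisson quenching model, which brings the single-acceptor transfer times to a measurable 0.3 to 1 ns.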